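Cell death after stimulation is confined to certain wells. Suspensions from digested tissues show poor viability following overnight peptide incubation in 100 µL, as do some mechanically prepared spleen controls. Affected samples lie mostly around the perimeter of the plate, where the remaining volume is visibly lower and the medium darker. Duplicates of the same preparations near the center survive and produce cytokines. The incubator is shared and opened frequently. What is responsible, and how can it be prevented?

Evaporation from the outer wells is almost certainly responsible. Water loss concentrates salts enough to kill cells overnight, and frequent door opening lowers both humidity and CO2, making the medium darker and more alkaline.

- Use only the inner 60 wells, and fill the perimeter with 200 µL of sterile PBS or water.
- Increase cultures to 200 µL, keeping the peptide concentration unchanged.
- Fill the incubator's water pan and put the plate at the back, ideally in a vented box with damp towels.
- If you need every well, use a gas-permeable seal or a plate with a moat.

Confirm the fix by incubating a medium-only plate overnight and comparing volumes across it. Repeat the affected samples, since even the surviving cells' responses are unreliable.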